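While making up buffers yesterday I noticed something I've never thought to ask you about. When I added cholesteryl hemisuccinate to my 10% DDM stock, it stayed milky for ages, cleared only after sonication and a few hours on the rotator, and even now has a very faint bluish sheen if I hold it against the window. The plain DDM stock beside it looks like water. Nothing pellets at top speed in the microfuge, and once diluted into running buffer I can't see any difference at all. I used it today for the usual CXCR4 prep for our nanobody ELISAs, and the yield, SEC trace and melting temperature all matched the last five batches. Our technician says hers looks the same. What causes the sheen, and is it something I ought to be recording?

The sheen is ordinary light scattering, and your stock is fine. CHS is barely soluble in water and has to be taken up into DDM micelles, which is why the milkiness takes sonication and time to clear. The resulting mixed micelles are larger than those of plain DDM, and scattering rises steeply with particle size. Blue light scatters more than red, so a concentrated stock looks faintly blue in daylight. Diluting it into running buffer leaves too little scattering to see.

With nothing pelleting, your technician's stock looking the same, and the prep matching five previous batches, there is nothing to investigate or measure routinely. A line in the recipe such as "clears after sonication and mixing; faint blue sheen is normal" would save the next person wondering. I'd only remake a stock if it stayed milky or developed a sediment that wouldn't redissolve after warming to room temperature and mixing. Carry on with your ELISAs as usual.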